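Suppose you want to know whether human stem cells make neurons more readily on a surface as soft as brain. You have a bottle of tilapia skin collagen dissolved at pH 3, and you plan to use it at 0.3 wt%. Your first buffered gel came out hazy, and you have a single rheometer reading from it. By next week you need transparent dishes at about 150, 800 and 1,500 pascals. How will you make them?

Leave out the neutralizing buffer and crosslink directly, using one mole of NHS for every ten of EDC. You may remember one to two from other protocols, but here that spoils the linear response you need for choosing doses. Try 22, 50 and 100 millimolar EDC for your three targets. Why not start lower? Ten millimolar won't give a stable gel. And if you go higher? Stiffness simply flattens out, with no softening. These figures come from just one laboratory, so put your own batch on the rheometer before seeding anything.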